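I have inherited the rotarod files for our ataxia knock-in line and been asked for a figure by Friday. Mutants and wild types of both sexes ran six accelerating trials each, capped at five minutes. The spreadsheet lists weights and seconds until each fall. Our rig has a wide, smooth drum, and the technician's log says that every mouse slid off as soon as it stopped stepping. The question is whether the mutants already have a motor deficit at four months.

I should compare the fall times in the ordinary way, with trials as repeated measures.

I would need more than that if the animals could cling to the drum and be carried through full turns. A group might then fall earlier simply because it held on less, and I would want the time of the first turn and a count of turns alongside each fall. On this drum, though, a mouse that stops stepping slides off. There is no period of hanging on, so the spreadsheet already tells me how long each one walked.

First I will match the animal IDs to genotype and sex and flag every run that lasted the full five minutes. If those are common, I will ask for a session with steeper acceleration, since a mild deficit could be hidden when both groups sit at the cap.

Next I will fit a mixed model with genotype, sex, trial and their interactions, plus a random effect for mouse. Six runs from one animal do not count as six animals. From that model I want the mean gap between genotypes and its confidence interval. If the gap is small, I will check whether the interval rules out a deficit we would care about before writing that the mutants are unaffected.

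Then I will look at the change from the first trial to the sixth, because learning is a separate question from overall performance. I will also compare weights in case the groups differ in size.

The figure will show mean latency by trial for each genotype, with each animal's average in a second panel. The legend will mention that no mice rode around the drum. Shorter times would be consistent with poorer coordination, and I will leave weakness out of the description unless someone measures grip.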